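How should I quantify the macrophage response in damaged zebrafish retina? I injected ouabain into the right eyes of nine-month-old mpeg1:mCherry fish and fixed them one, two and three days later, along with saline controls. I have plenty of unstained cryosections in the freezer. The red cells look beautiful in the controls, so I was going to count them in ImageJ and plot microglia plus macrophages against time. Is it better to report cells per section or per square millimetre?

Use cells per 100 µm of retina, since swelling distorts area. More importantly, change what you count. Although mCherry marks virtually every leukocyte in healthy retina, many apparent macrophages lack it on days one to three. Red cell counts would understate the response while your controls looked perfect.

Block your sections in 20% goat serum for 30 minutes, incubate overnight with rabbit anti-zebrafish L-plastin, then apply a far-red secondary for an hour and add DAPI. In three or four non-adjacent sections per fish, count each intact inner retinal nucleus surrounded by L-plastin, red or not. Skip engulfed pyknotic nuclei. Multiply the count by 100 and divide by the length in µm along the base of the outer nuclear layer.

Because L-plastin labels other leukocytes too, stain neighbouring sections from each day for Mpx and with H&E. If neutrophils are rare and irregular, vacuolated cells dominate, your count approximates microglia plus macrophages. Otherwise, subtract neutrophils or report total leukocytes.

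The reporter's shortfall has no established size, so record your own mCherry-negative fraction for each day.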